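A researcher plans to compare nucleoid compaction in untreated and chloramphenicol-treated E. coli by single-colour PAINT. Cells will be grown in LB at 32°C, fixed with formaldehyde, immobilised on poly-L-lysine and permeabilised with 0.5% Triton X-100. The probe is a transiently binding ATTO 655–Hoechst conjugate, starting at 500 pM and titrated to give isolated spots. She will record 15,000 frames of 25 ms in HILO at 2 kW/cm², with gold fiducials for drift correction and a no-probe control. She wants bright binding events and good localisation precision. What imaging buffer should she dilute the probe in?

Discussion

Start with what generates the signal. In PAINT, a spot appears when a probe binds and vanishes when it leaves or bleaches. The buffer therefore has no need to induce blinking. Its job is to keep ATTO 655 emitting throughout each visit while allowing Hoechst to exchange on the DNA.

The first consideration is whether 2 kW/cm² calls for oxygen scavenging and a thiol or other reducing additive, as is common with cyanines. ATTO 655 is an oxazine that readily accepts electrons. Reductants such as mercaptoethylamine or ascorbate drive it into long-lived dark forms, and dissolved oxygen helps return it to the fluorescent state. Adding reductant and removing oxygen would therefore tend to interrupt binding events and cost photons, worsening precision. The dye is already very photostable in aerated solution, and bleached molecules are replaced from the bath during the 375 seconds of acquisition.

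The second is quenching by the sample, since guanine and tryptophan can quench this dye on contact. Hoechst favours AT-rich minor grooves, although the tethered fluorophore may still reach a neighbouring guanine. Some events could be dimmer, but this is a property of the conjugate that an antifade mixture would not fix, and it applies to both treatment groups.

The third is ionic strength. Very low salt would encourage electrostatic sticking, while the high salt and magnesium used in DNA-PAINT serve to stabilise oligonucleotide duplexes, which this probe does not form. Physiological salt near neutral pH supports Hoechst binding and suits fixed cells on poly-L-lysine. The planned titration will take care of event density, and the fiducials and no-probe control already address drift and autofluorescence.

She should dilute the probe in ordinary air-equilibrated PBS at pH 7.4, with no oxygen scavenger, thiol or other redox additive, and use it for both untreated and chloramphenicol-treated cells. This follows directly from the dye's chemistry, so she can be quite confident in it and proceed with the acquisition as planned.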